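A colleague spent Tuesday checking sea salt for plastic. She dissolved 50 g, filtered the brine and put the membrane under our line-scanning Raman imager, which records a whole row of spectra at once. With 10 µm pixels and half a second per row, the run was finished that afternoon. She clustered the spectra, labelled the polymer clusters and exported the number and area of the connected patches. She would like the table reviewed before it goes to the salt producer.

Raman spectra weaken towards a fragment's edge, whether they are collected by point or by line. At short exposures, clustering leaves rims unassigned, loses faint fragments entirely and splits others. Her table is therefore a probable underestimate, possibly showing half the particles and a third of the area. Those fractions are too uncertain to use as corrections.

I recommend taking number and size from a darkfield photograph of the membrane, clamped flat. She should blur it lightly, threshold against local brightness in separate passes for large and small objects, and validate the outlines on several hand-marked images, checking misses and false detections separately. If fragments touch, she needs to filter less brine.

Next, she should record about 20 s of signal near each object's centre, well inside the material, and match it to a library. The new table should count the confirmed plastics and sum their optical areas.

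Experience differs between laboratories, so she should check this imager by overlaying map and photograph, rejoining split patches and dividing mapped area by confirmed optical area.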